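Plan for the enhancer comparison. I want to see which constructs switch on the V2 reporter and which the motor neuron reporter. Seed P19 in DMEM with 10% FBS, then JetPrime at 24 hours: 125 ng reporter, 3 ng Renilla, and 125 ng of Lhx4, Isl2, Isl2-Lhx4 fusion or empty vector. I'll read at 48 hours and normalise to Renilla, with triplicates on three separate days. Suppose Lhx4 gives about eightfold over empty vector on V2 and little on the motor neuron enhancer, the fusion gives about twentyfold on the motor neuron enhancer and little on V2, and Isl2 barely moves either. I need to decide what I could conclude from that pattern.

My first question is whether P19 cells could be supplying Isl or Lhx proteins that I would credit to my constructs. Undifferentiated cells in serum, without retinoic acid, should have little of either, and any baseline activity is included in the empty-vector value. The pattern also tests this. If there were enough endogenous Isl to matter, Lhx4 alone should activate the motor neuron reporter, and if there were enough Lhx, Isl2 alone should. Neither does much. The fusion could induce some endogenous factors within 48 hours, but that would still be a consequence of introducing it.

Could Renilla changes create the pattern? They would have to be very large, and a general effect would move both reporters together. It would not produce opposite preferences for two constructs.

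I can therefore conclude that, in P19 cells, Lhx4 selectively activates the V2 enhancer, while joining it to Isl2 switches its preference to the motor neuron enhancer. Isl2 alone is insufficient for either, provided it is expressed. This fits Lhx4 acting like Lhx3 in V2-type and motor neuron-type complexes. I wouldn't rank potency from twentyfold versus eightfold on different reporters, and showing that separate Isl2 and Lhx4 proteins cooperate would need their cotransfection.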